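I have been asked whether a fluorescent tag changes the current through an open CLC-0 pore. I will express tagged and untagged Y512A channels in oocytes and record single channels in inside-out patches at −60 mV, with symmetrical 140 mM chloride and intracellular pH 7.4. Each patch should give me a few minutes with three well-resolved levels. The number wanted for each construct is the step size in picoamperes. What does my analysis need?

This mutant would need extra care if I were measuring its fast gate. Under these conditions Y512A often shuts both pores, despite its suppressed inactivation, and some of those closures are short enough to pass for fast gating. Counting them can pull down the fast gate's open probability and opening rate. For that job I would prefer C212S and, with either mutant, exclude zero-current events over 50 ms as a workable correction.

But I have been asked for a step size. Closures change how long the current sits at each level and leave the spacing between levels alone. Whatever causes the extra ones, they cannot bias this measurement, and the long ones give me a convenient baseline.

I will make an all-points histogram of each whole record, fit three Gaussian peaks and take the distance between neighboring peaks as the single-pore current. After confirming that the two spacings agree, I will average them to get one value per patch. Then I will compare tagged with untagged channels, with no events removed.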